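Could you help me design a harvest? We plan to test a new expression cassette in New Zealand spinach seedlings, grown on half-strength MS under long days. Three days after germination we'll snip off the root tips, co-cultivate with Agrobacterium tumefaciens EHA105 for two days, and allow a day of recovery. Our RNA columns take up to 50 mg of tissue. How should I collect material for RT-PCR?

Your protocol singles out one spot for treatment, but nothing in it tells you where the response will appear. A local treatment can help a process that is completed elsewhere, perhaps because tissues differ in their ability to respond. A sample taken at the treated spot can then be blank even when the experiment has worked.

For you, that spot is the cut root, and a blank could make you abandon a sound cassette. There is a precedent in ice plant, which belongs to the same family. Removing the root tip increases the share of young seedlings that EHA105 transforms, yet expression is mainly in the cotyledons, and the roots show no GUS staining. The reason hasn't been established, so for your species this is only a suspicion.

Don't let the wound choose your sample. First infect a pilot batch with intron-containing GUS, which the bacteria can't splice, using your own strain, promoter and timing. Stain the seedlings whole, and score cotyledons, hypocotyls and roots separately. Then pool whichever organ stains most reliably, keeping below 50 mg, and run a plant reference transcript alongside no-RT and plasmid controls. If the pattern matches ice plant, cut off just the cotyledons, blot them and freeze them immediately.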